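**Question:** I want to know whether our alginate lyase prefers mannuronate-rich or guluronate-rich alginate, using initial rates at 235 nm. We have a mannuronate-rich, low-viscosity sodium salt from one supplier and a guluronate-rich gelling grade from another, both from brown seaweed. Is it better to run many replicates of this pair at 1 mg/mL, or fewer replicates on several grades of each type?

**Best answer:** Each of your categories is represented by one product, which brings all its other properties along. If any of them raises the reading, that category wins for an unrelated reason, and replication just makes the wrong answer more precise.

Drug testers face this with a lysosomal dye in tumour spheroids. Its total glow looks like a stress measure, but mostly reflects how much living tissue is present.

Your low-viscosity grade probably has shorter chains. If the enzyme is quicker on those, you'd wrongly announce a mannuronate preference. For alginate this is only a suspicion, drawn from pectin-degrading lyases. They are often faster on shorter substrates, and chain length can predict their activity better than methylation does, though even there the evidence is correlational.

So use several grades. Measure their composition, and get their molecular weights by size-exclusion chromatography. Plot rate against size within each composition, which should reveal whether length matters to your enzyme. Then compare compositions at matched size, or fit both variables if you can gather about fifteen products in which they vary independently.

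Also, pectin methylation often shifts Km much more than Vmax, so an apparent preference can disappear or switch with concentration. Check for the equivalent by running a size-matched pair over a wide range, starting with 0.01 to 2 mg/mL, and comparing Km and Vmax/Km.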